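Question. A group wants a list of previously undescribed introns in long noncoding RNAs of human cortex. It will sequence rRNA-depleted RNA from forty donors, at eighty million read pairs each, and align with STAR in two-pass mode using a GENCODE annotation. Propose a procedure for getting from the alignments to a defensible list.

Model answer. Each discovery will rest on a gap in an alignment, often in a region containing repeats. Such a gap has two possible origins. Either sequence was removed from the RNA, or the software obtained a better match by skipping to a similar stretch nearby.

Noncoding transcripts and retained introns both carry many transposon copies, so the second origin will inflate this list. In depleted cortex, around one spliced alignment in fourteen is suspect, at least five times the poly(A) rate, although this doesn't give the false share of distinct introns.

STAR's repeat-induced junctions can be canonical, well anchored, recurrent and even annotated. The group should therefore screen every sample, and the annotation, with EASTR before assembly. This compares 100-base windows around the two splice sites. Where similarity extends at least seven bases on both sides of both sites, with little offset, it flags the junction if both segments map repeatedly, or if the joined 30-base exonic sequence maps contiguously. Other similar pairs need roughly ten genomic hits each, and likely duplicated exons are spared. The group should remove flagged alignments, check that those junctions score poorly with SpliceAI, and present the survivors as candidates.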